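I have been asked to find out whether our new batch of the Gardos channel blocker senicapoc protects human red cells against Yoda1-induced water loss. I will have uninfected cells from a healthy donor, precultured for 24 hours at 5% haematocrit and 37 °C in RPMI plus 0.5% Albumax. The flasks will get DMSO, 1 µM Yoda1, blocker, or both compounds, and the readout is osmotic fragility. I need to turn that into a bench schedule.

The natural first try is to read all four flasks after half an hour, since Yoda1 raises calcium and alters shape within minutes. But in this medium I would have no shift to block. Yoda1 and vehicle curves lie together for around 3 hours, and dehydration becomes detectable at about 6. An early reading would make a good batch and a useless one look alike.

So I will sample every flask, DMSO included, at 6 and 24 hours. I can judge protection only once Yoda1 alone has moved the curve to lower tonicity. Any functional test done sooner gets its own hydration sample.

I also need proof that the Yoda1 and assay work. Fresh, washed cells go at 2.5% haematocrit into 149 mM NaCl, 4 mM KCl, 2 mM CaCl2 and 2 mM HEPES, pH 7.4, with 1 µM Yoda1 or DMSO. Thirty minutes at 37 °C suffices there, though success won't establish drug availability in medium.

To back up a late shift, I will weigh pellets wet and after a night at 80 °C, then measure ions by flame spectroscopy. I want water falling with the shift and potassium loss outweighing sodium gain.

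Before shortening anything, I would split our precultured cells at 5% haematocrit into medium, medium with calcium raised to 2 mM, and saline, comparing 1 µM Yoda1 with vehicle at 30 minutes. If plain medium shifts, early readings will do. If it needs the calcium, I can supplement or wait. If only saline or the positive control shifts, I must wait. If nothing shifts anywhere, I check the drug and assay.

Why is medium so slow? The cause isn't known. Its 0.42 mM calcium might activate the Gardos channel too weakly. Albumax binding or the higher haematocrit might reduce available drug, or preculture might dull the cells. I can't count on calcium as a cure, so I will judge the blocker at 6 and 24 hours.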